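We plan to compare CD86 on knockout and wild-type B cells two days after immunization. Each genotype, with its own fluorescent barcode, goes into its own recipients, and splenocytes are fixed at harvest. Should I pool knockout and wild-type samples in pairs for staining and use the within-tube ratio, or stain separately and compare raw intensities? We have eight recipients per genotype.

Using wild-type cells as an internal standard raises the question of whether the test material can alter the standard. If it can, the ratio blends two effects. In protein pull-downs, for instance, a binding partner can keep more bait on the beads, so dividing by bait flatters weak binders.

The immunological version arises in co-transfers. Knockout cells can change the division and selection of wild-type cells sharing their host, so each population needs comparing with its counterpart in wild-type:wild-type mixes.

But that takes living cells competing in one animal. Yours respond in different mice and first meet after fixation, when neither can change the other's activation.

Pool them. Both genotypes will see the same antibody concentration and washes. Gate on barcode, calculate the CD86 ratio per tube, and analyse the eight independent pairs.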